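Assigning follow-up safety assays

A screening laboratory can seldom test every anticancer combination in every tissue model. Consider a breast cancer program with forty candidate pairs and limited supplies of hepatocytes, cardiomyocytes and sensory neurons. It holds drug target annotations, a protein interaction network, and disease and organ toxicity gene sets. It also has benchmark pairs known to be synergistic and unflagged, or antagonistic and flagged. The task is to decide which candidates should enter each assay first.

Guide liver assay priority by network propagation followed by enrichment, and assign heart and nerve assays on independent pharmacological grounds. Testing the pairs nearest to toxicity genes first can misdirect resources, since raw shortest-path separation tends to place synergistic, unflagged pairs nearer than adverse pairs to disease and toxicity genes alike.

1. Retain STRING interactions scoring over 400, and normalize the adjacency matrix to obtain W.
2. Give a pair's pooled targets equal probability in p₀, and update p ← 0.5Wp + 0.5p₀ until convergence.
3. Rank the other genes, retaining those above the elbow, where the curve is farthest from its end-to-end chord.
4. Calculate positive-tailed, preranked normalized enrichment scores for separate disease and toxicity sets of 5–500 members.
5. Compare the benchmark groups by rank-sum tests in both directions.

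Adverse pairs should score higher for liver injury and general toxicity, and synergistic pairs for disease. If the benchmarks agree, send high liver scorers to hepatocytes first. Cardiotoxicity and neurotoxicity can remain inverted even after propagation. Because the evidence rests mostly on generic warnings, include some low scorers to check whether the ranking predicts actual liver cell injury.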